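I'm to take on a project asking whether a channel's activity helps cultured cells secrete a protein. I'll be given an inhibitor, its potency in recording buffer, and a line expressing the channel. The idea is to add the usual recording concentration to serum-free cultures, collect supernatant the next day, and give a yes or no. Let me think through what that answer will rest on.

A "no" would rest on the channel really being blocked in the wells, and buffer data can't assure me of that. Leaving out serum is no guarantee either. WAY 123,398 at its saline dose loses much of its hERG1 block within 15 minutes in warm Opti-MEM alone. That's known from HEK-cell recordings, and I can't tell whether my combination behaves similarly without looking.

So recordings come first. I'll take the usual concentration and a larger one, and test each fresh in buffer, after 15 minutes in medium at 37°C, and after the full incubation with cells. Drug-free medium will give me the baseline for the medium samples.

Should block fade, I'll measure secretion over doses reaching one that lasts, and see whether the two move together. I'd then have selectivity to worry about, so I'd want cells with related channels but no target at the top dose, another inhibitor, cell counts and a second secreted protein.

Should block hold, I'll keep the usual dose. Either way, I won't answer "no" without verified block.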